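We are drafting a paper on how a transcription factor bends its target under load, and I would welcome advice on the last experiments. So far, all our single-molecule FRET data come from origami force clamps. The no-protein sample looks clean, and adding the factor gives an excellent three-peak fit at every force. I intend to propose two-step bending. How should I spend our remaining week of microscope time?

Spend it measuring your factor on the same labelled target without origami, keeping conditions and burst selection identical. Protein and carrier together can generate middle-FRET background, which neither clean blanks nor excellent fits exclude. Also test a cut-spring clamp and another sequence and protein.

If the middle peak vanishes on free DNA yet persists across the origami samples, drop the two-step claim. Hold its area constant at a value from well-resolved, normalised histograms, and calculate bending from the outer peaks alone.

If it survives without origami or changes systematically with force, leave it free and investigate its origin.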